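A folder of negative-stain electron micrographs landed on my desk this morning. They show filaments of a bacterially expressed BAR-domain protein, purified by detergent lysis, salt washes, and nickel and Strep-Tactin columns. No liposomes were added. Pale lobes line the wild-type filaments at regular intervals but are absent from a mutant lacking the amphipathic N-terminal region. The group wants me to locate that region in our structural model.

Most people would average both particle sets, subtract them and put the missing region into the difference. But that difference includes whatever the region was holding. An amphipathic helix may collect E. coli lipid and keep it through both columns. Lipid also excludes stain, and it would line up with its binding sites. Averaging could make variable blobs look like one tidy domain.

I will therefore inspect the raw lobes for merging, but put my effort into testing the samples. Wild type, mutant and buffer each get a chloroform and methanol extraction. I will request mass spectrometry for phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and our detergent, with spikes and standards so that a negative means something.

If it is positive, I will try CHAPS on resin-bound protein, remove the CHAPS, repeat the assay and confirm that filaments still form. Losing the lobes and restoring them with lipid would strongly support cargo. I have no proof of carryover for this protein yet. If sensitive assays find nothing and the lobes are consistently domain-sized, I will model protein.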